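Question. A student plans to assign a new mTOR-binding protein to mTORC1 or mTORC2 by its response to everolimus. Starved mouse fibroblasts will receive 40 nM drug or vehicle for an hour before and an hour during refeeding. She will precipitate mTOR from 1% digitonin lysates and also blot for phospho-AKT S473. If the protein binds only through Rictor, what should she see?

Model answer. Her test sorts proteins by physical association, using a drug classified by its effect on downstream signals. Those are separate properties. A signal sums the reactions that make and remove it, whereas co-precipitation depends on an assembly withstanding detergent and washing. Sparing the first doesn't imply sparing the second.

She is likely to take steady phospho-AKT as proof that mTORC2 partners stay on the beads, and so assign anything that declines to mTORC1. A Rictor-bound protein could then be placed in the wrong complex.

In this system, by an unknown mechanism, two hours of everolimus lowers recovery of both Rictor and Raptor without lowering phospho-AKT. She should therefore expect her protein to decline with Rictor, and that decline cannot identify its complex. She should measure both known partners per precipitated mTOR, relative to vehicle, and make the assignment by precipitating Raptor and Rictor separately from untreated cells. A protein attached only through Rictor should appear in the Rictor precipitate, and its own precipitate should contain Rictor without Raptor.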